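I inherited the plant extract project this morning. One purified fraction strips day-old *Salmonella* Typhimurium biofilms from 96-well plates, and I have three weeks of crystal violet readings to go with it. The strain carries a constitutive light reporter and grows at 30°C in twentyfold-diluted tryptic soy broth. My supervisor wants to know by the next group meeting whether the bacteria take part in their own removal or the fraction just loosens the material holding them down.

I should arrest the biofilms with sodium azide, planning on about 6% (w/v) for 2 hours, and then see whether dispersal returns after washout. The familiar preservative range of 0.02–0.2% could be thirtyfold too weak or worse. Cells would keep responding, and I would wrongly credit the fraction with attacking the matrix.

First, I will dissolve azide in our assay broth. For 6%, that means 0.60 g made up to 10 mL. This is a potentially lethal amount, so I will weigh it in the hood and collect the waste separately.

Next comes the step that matters most. The starting dose has support from only one strain and medium, so I will replace the spent broth on established films with 0.5–10% azide, keep some wells azide-free, and read light every 15 minutes overnight. I want the lowest concentration and briefest exposure that reach background and hold it for the whole assay.

After that pretreatment, I will exchange the liquid to give fraction plus azide, vehicle plus azide, fraction alone, and vehicle alone. The first two need full-strength azide because inhibition reverses. A parallel plate will show whether the signal stays down with the fraction present.

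At 2 and 4 hours, I will wash out the azide before anything acidic touches the wells, stain with crystal violet, and subtract blanks. Percent remaining is 100 × fraction absorbance / matched vehicle absorbance. Azide alone should leave the film intact, which I must verify.

If dispersal stops in azide and resumes without it, active cells are probably required. If it continues in dark wells, it is probably independent of metabolism. If neither group disperses, I cannot conclude anything until I check viability and retest the fraction on unexposed films.

I will also include 5.4% sodium chloride to match the salt load of 6% azide, plus viable counts, since light is only a proxy for ATP.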